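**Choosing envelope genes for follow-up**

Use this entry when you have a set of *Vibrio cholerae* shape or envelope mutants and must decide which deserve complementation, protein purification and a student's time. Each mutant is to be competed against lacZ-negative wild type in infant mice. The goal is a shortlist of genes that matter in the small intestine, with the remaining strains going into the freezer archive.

1. **Assign two groups of mice to each mutant, one per inoculum growth phase.** In this model, an envelope mutant can be almost normal from an overnight culture and about 50-fold down from an exponential one. A shortlist based on overnights alone could therefore omit your best candidate.
2. **Grow the strains separately in LB at 37°C.** This lets you catch each at an OD600 of 0.2 to 0.3 for the exponential group.
3. **Dilute exponential cultures 1:100 and overnights 1:1,000.** The overnights are much denser.
4. **Mix 1:1 within each phase and plate both mixtures.** Each needs its own input ratio.
5. **Gavage 50 μl and plate small intestine homogenates at 24 hours.** Scoring lacZ gives the mutant-to-wild-type output ratio, which you divide by the input ratio.
6. **Keep the geometric means separate, and compare groups by Mann-Whitney U test.** Pooling would blur a defect confined to one phase.
7. **Shortlist every gene with a clear defect in either group.** Archive the mutants that stay near 1 in both.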